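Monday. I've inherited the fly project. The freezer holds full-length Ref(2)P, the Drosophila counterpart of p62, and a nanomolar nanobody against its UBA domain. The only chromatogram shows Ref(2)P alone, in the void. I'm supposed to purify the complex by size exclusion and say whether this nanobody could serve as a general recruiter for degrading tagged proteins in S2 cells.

I should collect the whole run and compare it with an assembly-defective PB1 mutant before promising a general recruiter. My instinct is to pool the void, since adding nanobody adds mass. But a UBA nanobody can take p62 oligomers apart with PB1 intact, and I could end up discarding my complex. The precedent is a single binder with an unknown mechanism, so the fly protein could go either way.

First I need the reference. I'll use an alignment to design the equivalent of p62 K7A/D69A, verify that it assembles poorly, and run it alongside wild type. Globular standards would mislead me with so much disordered chain.

Next I'll run nanobody alone and titrate it into fixed Ref(2)P, ending above the subunit concentration with free binder well over the dissociation constant. I'll keep every fraction through free nanobody, checking the mutant's position and slightly earlier first.

A shrinking void could also mean precipitation or proteolysis, so gels must show the missing protein reappearing at full length. Even then, matching the mutant won't let me call it monomeric.

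For confirmation, I'll count large particles by negative stain and count puncta in nanobody-expressing cells with and without bafilomycin A1. A decrease that survives lysosomal blockade argues against faster clearance, though competition with ubiquitin could explain it too.

Then comes the degrader. Capture needs crowded Atg8-binding motifs, and if my nanobody disperses the receptor, the cargo has to do the crowding. I'll compare soluble, oligomeric and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss. Ref(2)P fused directly to the targeting module will be my positive control, and I'll check dependence on Ref(2)P and Atg5.

If only dense cargo disappears, I'll offer this as a selective tool and look for an oligomer-preserving binder for soluble proteins.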